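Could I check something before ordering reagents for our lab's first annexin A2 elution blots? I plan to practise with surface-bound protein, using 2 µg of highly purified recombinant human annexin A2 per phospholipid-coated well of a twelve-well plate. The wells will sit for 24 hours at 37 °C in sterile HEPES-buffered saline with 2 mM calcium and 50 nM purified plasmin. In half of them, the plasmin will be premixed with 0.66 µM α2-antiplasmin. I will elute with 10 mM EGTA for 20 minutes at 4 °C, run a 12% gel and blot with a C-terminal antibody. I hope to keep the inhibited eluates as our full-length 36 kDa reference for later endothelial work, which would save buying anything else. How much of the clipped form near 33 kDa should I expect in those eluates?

The amount of clipping depends on how much active plasmin ever reaches the annexin. Plasmin can remove the exposed N-terminal tail, leaving a core near 33 kDa that still binds phospholipid in calcium. That core would elute with EGTA and be recognized by a C-terminal antibody, so the blot should reveal any substantial cleavage.

Could the inhibitor be overwhelmed? At 660 nM against 50 nM, the excess is 660/50, or about 13-fold. Inhibition is one-to-one and very fast, so even a half-active preparation would be ample.

Surface binding can shelter plasmin from α2-antiplasmin by occupying its lysine-binding sites. Here, however, the two are premixed, so the enzyme is trapped before it meets the surface.

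The long incubation might matter if the inhibitor decayed while fresh plasmin appeared. But the covalent complex is very stable, spare inhibitor is available to capture any enzyme released, and no plasminogen or activator has been added to generate more.

Another protease could cut the same vulnerable tail while escaping inhibition. That would be a real concern with endothelial cells, which supply proteases and turn over their surface annexin. These wells contain only purified components in sterile buffer, leaving no evident source. For the same reason, nothing can respond to plasmin inhibition by changing the supply or removal of either form. The brief, cold EGTA elution offers little further opportunity for cleavage.

Expect little or no 33 kDa product in the inhibited eluates, with a dominant band near 36 kDa and at most a faint lower band comparable to any already in the recombinant stock. Confidence is high, although an exact percentage cannot be predicted. The plan is sound as written, and those eluates should serve as the full-length reference without an additional purchase.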